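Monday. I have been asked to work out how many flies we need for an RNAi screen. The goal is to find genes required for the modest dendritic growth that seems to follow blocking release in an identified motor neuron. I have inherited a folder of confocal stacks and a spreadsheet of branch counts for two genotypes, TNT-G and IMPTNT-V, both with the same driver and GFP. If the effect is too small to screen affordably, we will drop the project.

The budget hangs on the effect size, and this spreadsheet only gives me active minus inactivated toxin. That equals the whole change only if IMPTNT-V does nothing. It can alter branching slightly, though, and may have some activity left. Required sample size scales roughly with the inverse square of the effect, so a control that hid a quarter of the change would nearly double my estimate. We could cancel a workable screen.

I can't borrow a correction. The evidence covers a single cell type, and the cause is unsettled. I need a fresh pilot.

First, I'll raise GFP-only flies alongside both toxin genotypes, all with the same driver and background. If microscope hours run short, I'll image fewer regions and keep all three groups.

Second, I'll count dendritic and terminal branch points separately, since gains in one could cancel losses in the other. If the left and right cells overlap, I'll label just one.

Third, with means R for GFP only, I for inactivated and T for active, I'll put confidence intervals on T − R, I − R and T − I in each region. Those are the whole change, the control's shift and what active toxin adds.

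Fourth, I'll read I − R before anything else. The control counts as neutral only if that interval rules out a shift big enough to change our budget. An intermediate I would mean the old spreadsheet may undersell the effect. Equal shifts in I and T would leave me unable to separate residual activity from a nonspecific effect. I'll also check whether brighter cells simply show more twigs.

Fifth, I'll repeat with Kir2.1 before we call this growth activity dependent, because the toxin could affect growth directly through vesicle trafficking.

Then I'll size the screen, using the pilot's variance and the contrast the screen will actually measure.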